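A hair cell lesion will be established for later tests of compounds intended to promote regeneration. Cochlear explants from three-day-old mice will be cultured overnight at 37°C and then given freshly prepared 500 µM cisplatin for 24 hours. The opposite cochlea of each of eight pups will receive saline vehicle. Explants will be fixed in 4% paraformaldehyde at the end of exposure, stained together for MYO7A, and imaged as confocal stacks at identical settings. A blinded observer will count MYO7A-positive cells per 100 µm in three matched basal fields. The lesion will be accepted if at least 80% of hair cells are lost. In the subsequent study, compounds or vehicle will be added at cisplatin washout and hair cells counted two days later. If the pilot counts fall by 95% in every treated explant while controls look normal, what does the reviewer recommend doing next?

A 95% fall in every treated explant would be too large and consistent to attribute to counting error. Paired cochleae and matched basal fields control for animal and position, healthy controls argue against dissection or culture damage, and common staining with blinded counting makes a technical bias unlikely. The loss of MYO7A-positive cells would be real and caused by cisplatin.

Whether those cells are gone is less certain. A hair cell drops out of this count if it dies, but also if it remains in the epithelium with too little MYO7A to be recognised. Cisplatin at 500 µM is a severe insult that disrupts transcription and protein synthesis, and fixation at the end of exposure samples the tissue while that stress is still acting. Identical imaging settings cannot distinguish a missing cell from a very dim one. Much of the loss may well be death, but the pilot does not measure how much.

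The distinction matters because the later study begins at washout. Injured cells that regained MYO7A over the next two days would be counted as new hair cells. Vehicle wells would reveal spontaneous recovery, but a compound that merely helped damaged cells survive and restore the protein would beat vehicle and be called regenerative. With only 5% of cells visible at baseline, recovery of another 5% would double the count.

The dose also threatens the supporting cells, from which new hair cells would have to arise. Cisplatin is not selective for hair cells at high concentrations, and if the whole epithelium is dying, the same excellent pilot count would describe a model in which no compound could succeed.

The reviewer therefore recommends one further pilot before accepting the lesion, with explants fixed at washout and after two days in vehicle. Hair cells should carry a permanent lineage label induced before cisplatin, and supporting cells should be counted by SOX2 and nuclear staining. Compound testing should begin only if at least 80% of labelled hair cells are absent and the supporting cells persist.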